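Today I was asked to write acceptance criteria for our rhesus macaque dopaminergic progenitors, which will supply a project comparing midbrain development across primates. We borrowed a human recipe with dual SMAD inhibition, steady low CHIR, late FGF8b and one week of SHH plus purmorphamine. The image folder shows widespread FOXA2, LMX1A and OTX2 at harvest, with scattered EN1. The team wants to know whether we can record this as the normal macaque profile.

Before calling sparse EN1 a species trait, I need to ask whether our feeding schedule produced it. In human cultures, stopping purmorphamine after a week can leave EN1 low even though FOXA2, LMX1A and OTX2 have plateaued. Criteria built on those three would pass incompletely patterned cells. Support for this is narrow even in human cells, so I cannot assume it transfers to macaque.

My check needs at least three separate differentiations. In each, half the wells will lose purmorphamine as usual, and half will keep it until patterning ends, using the human starting dose of 2 µM in both groups. Everything else, especially fixation day, must match, because EN1 can rise with time alone.

I will count the share of all nuclei carrying both EN1 and LMX1A. I will also confirm preserved FOXA2, OTX2 co-expression and low GBX2 and KROX20, to exclude a hindbrain shift.

If longer exposure reliably wins, I will base the criteria on that schedule. Otherwise, WNT and FGF8 settings still need examining before I propose a species difference.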